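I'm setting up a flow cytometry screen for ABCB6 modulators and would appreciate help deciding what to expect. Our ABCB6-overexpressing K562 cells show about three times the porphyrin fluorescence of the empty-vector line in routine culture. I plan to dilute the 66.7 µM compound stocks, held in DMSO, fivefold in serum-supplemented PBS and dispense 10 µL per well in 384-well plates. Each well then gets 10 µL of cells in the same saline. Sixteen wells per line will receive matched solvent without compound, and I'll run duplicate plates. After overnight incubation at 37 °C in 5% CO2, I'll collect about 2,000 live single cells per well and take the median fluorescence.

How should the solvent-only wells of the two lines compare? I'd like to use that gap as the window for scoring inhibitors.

Consider what a cell meets on entering the well. Your fivefold dilution leaves 20% DMSO, and adding an equal volume of cells brings that to 10%, about 1.4 M, including in the solvent controls. Within minutes the cell shrinks, then reswells as DMSO enters. It then spends the night at 37 °C with disturbed membranes and mitochondria, where porphyrin synthesis begins and ends. K562 cells generally tolerate 0.5 to 1%, but ten times that upper level should kill or badly injure most of them.

The cell is also short of nutrients in PBS with serum, which acidifies under 5% CO2 without bicarbonate. This is a smaller insult, but it further weakens porphyrin production. By morning, your live gate would select a few damaged survivors, and matching the solvent cannot restore their normal physiology.

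I would expect both lines to give few live events and a collapsed or erratic gap, so you cannot count on the threefold window. Use culture medium and keep DMSO at or below 0.5%. Retaining your 6.7 µM dose requires stocks of about 1.3 mM or more, while the existing stocks would give about 0.33 µM. Confirm viability and the gap on a solvent-only plate before screening.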